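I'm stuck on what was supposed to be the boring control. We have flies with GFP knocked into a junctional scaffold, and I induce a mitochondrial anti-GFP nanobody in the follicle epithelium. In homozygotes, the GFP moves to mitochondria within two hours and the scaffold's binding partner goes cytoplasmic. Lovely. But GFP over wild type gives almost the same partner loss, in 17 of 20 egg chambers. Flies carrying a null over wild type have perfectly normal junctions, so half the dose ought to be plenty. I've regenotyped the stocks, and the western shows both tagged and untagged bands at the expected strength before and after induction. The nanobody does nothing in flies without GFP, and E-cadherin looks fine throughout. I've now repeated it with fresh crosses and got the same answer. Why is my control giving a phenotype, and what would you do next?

My best bet is that the trap is acting dominantly. A null allele leaves the remaining half free to work, whereas suddenly extracting tagged protein from shared complexes can drag untagged protein along or destabilise what remains. Dishevelled can behave this way in the pupal wing, though the mechanism is unsettled. The western would look normal because nothing has been degraded.

I'd next find out where the untagged protein goes. Stain induced heterozygotes with an antibody against the scaffold itself, plus GFP, the partner and a mitochondrial marker. Run uninduced siblings, null over wild type and induced homozygotes alongside at identical settings, and normalise junctional intensity to E-cadherin. These are the possible outcomes, likeliest first:

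- If junctional scaffold falls well below the null heterozygote level, the untagged protein is leaving too. Confirm this by putting the GFP allele over one with a tag the nanobody doesn't bind, such as HA or mCherry, and looking for that tag on mitochondria. Co-IP would support this but wouldn't show relocation.
- If about half remains and the partner is truly diffuse, the sudden drop may have destabilised the remaining complexes, or the trapped scaffold may be sequestering another limiting factor. Recovery during continued trapping would favour the former.
- If about half remains and the partner is enriched on mitochondria, the trapped scaffold is acting as a sink. This fits your cytoplasmic signal less well, although fine mitochondria can look diffuse. Extra partner should rescue it.

Include 30, 60 and 120 minute samples if you can, since co-trapping predicts that untagged scaffold leaves before or with the partner. Score several females per genotype, blind and at matched stages. Also try an extra untagged copy, which may buffer the effect.

If the trap is dominant, your homozygote result probably stands. Use uninduced siblings and the nanobody with an unrelated GFP protein as your negative controls. To show that the partner needs the scaffold, rather than being disturbed by its mitochondrial pool, use another fast method, such as inducible protease cleavage, and fix immediately. Null clones or RNAi may allow time to adapt, so a normal partner there wouldn't overturn your result.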